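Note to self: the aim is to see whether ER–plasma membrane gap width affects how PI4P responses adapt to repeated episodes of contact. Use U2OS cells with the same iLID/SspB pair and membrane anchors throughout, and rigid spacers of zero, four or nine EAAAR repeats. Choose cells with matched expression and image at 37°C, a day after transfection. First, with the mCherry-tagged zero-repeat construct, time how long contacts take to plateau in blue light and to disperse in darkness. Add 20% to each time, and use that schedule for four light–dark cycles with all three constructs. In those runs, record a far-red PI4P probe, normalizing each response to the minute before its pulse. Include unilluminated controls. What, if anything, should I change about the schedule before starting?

The schedule comes from contact kinetics in one construct, but it will be used to measure lipid adaptation in three. For that to work, each pulse must produce developed contacts, and each dark interval must end the episode comparably.

Matched expression, identical anchors and constant temperature remove several obvious differences. The iLID photocycle should also be largely independent of the spacer. Far-red imaging should not activate it, and unilluminated controls cover probe drift, so I see no reason to change those choices.

Contact lifetime, however, is more than the photocycle. A junction is held by many tethers, and its dispersal depends on rebinding, packing and help from endogenous proteins. A longer spacer could capture the plasma membrane more readily and build contacts that persist longer, while the shortest must pull the membranes unusually close. Nothing guarantees that the zero-repeat construct is slowest in both directions, or within 20% of the slowest.

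A very short pulse would compare formation rates, whereas a very long one could drive PI4P to a floor. Darkness is the more sensitive setting. If it is too short, four episodes merge into one sustained contact, and if it is very long, real adaptation may fade. PI4P resynthesis can also lag behind dispersal, so the proposed interval probably sits near the short end. Normalizing to the preceding minute would conceal a falling baseline, making carryover look like adaptation that depends on gap width.

Before starting, I will time formation and dispersal for all three mCherry-tagged constructs, following PI4P recovery after the same single pulse. I will then use one common schedule, with light set by the slowest plateau and darkness by the slowest dispersal or PI4P settling, each plus 20%. My one check during the four cycles will be that contacts and unnormalized PI4P return to baseline before each pulse. I am confident this calibration is worth a session, though unsure which spacer will prove slowest.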